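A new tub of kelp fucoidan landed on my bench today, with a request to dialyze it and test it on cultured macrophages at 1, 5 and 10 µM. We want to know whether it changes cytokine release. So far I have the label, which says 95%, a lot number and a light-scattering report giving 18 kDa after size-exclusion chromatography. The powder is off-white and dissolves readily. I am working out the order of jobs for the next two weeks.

Nothing I have establishes what this powder is. A product can return a polymer-like molecular weight with no detectable fucoidan in it. If mine were all mannitol, at 182 Da, my molarities would be about a hundred times too low and refer to the wrong compound. Dialysis could not rescue it. I therefore need evidence of fucose and sulfate in the untouched powder first.

1. I will record an infrared spectrum and look for sulfate around 1210–1260 cm⁻¹. A missing band would be a serious warning. Absorption near 1620 cm⁻¹ would suggest uronic acids. I cannot rely on 1000–1100 cm⁻¹, where mannitol absorbs too.

2. I will heat 10 mg in 2 M trifluoroacetic acid for two hours at 120 °C, dry it, redissolve it and filter it. It then goes through anion-exchange chromatography with pulsed amperometric detection, with standards for fucose, glucose, mannitol and uronic acids. An unhydrolyzed portion will show free sugars. I want fucose as a major component, calculated per gram of powder because its share of detected sugars is not purity. Mannuronic and guluronic acids would indicate alginate.

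3. I will request combustion analysis for carbon and sulfur, with plasma emission spectrometry if sulfur is only a trace. I can estimate sulfates per sugar as 2.25 × (%S/%C), treating residues as six-carbon sugars and all sulfur as bound sulfate. A value approaching one would fit fucoidan, while nearly zero would not. There is no validated cutoff, so I will try to include a verified fucoidan.

4. I will check that all three methods agree. If fucose or sulfate is absent, I replace the tub. If other components dominate, I call it a mixture.

5. Only after confirmation will I interpret the 18 kDa and begin dialysis. Until then, my records say "sold as fucoidan, identity unverified," with the lot and mass concentration only.

Even a lot that passes may do nothing to the macrophages.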